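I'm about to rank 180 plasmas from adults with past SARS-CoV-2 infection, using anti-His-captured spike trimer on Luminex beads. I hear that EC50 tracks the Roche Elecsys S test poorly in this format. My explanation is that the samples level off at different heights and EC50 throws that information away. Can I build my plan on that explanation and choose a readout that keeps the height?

Most people would first try improving the fits, perhaps after scaling each curve to its own maximum. Scaling erases height, and even a perfectly fitted midpoint stays put when the whole curve shrinks a hundredfold.

Your explanation is the likely one, but it isn't proven. Plateaus can indeed be orders of magnitude apart, for unknown reasons, yet unreliable fits to weak or noisy curves could also cause the poor agreement. Fortunately, your plan holds either way, because single-dilution signal and area under the curve both agree well with Elecsys S in this format.

Include antigen-free beads in each well, and titrate a positive pool on each plate to follow drift. A 1/100 dilution is workable, and even its near-plateau signal ranks samples well. For any set you want to titrate, use eight fourfold dilutions from 1/25, subtract the empty-bead readings and take the area over one common log-dilution range.

Go ahead with all 180 at 1/100, ranked by log(spike-bead signal / empty-bead signal).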